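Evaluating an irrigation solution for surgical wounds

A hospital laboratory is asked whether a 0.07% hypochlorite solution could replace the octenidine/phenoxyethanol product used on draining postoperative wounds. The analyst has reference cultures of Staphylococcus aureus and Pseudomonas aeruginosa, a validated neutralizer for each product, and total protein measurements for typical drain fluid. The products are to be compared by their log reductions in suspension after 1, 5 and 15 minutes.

Matching the fluid's protein concentration does not reproduce its chlorine consumption, which probably depends heavily on peptides. Relative to equally diluted exudate, sparse albumin makes hypochlorite look too strong, and albumin with red cells can make it look too weak. Octenidine/phenoxyethanol is scarcely affected, so the comparison becomes skewed.

Carry the organisms in saline peptone broth (15 g/L casein peptone, 5 g/L soy peptone). Combine suspension, 3 g/L albumin and product in the ratio 1:1:8, adding product after two minutes. Because agreement with acute exudate remains imprecisely known, confirm it with sterile-filtered drain fluid.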